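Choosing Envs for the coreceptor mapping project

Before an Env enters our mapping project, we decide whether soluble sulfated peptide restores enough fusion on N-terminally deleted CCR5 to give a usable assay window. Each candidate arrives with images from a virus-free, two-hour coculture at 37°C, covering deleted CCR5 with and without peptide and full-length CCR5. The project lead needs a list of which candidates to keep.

1. Before dropping a weak candidate, retest it with 200 μM peptide present from cell mixing through a two-hour, fusion-arrested hold. Engagement of deleted CCR5 appears slow and peptide-dependent, so direct coculture or late addition can make a usable Env look severalfold worse.
2. Make that hold as warm as arrest allows, determined with peptide present. Expect about 27°C. The full-length reference needs about 18°C, where the deleted receptor engages poorly.
3. Move to 37°C for two hours, leaving the peptide in, so assembled complexes can fuse. Controls given saturating gp41 inhibitor just before warming should show essentially no dye mixing.
4. Score F as fused cells divided by fused cells plus unfused targets touching effectors. Select on 100 × [F(deleted with peptide) − F(deleted alone)] / F(full-length), which removes background. Match receptor densities, since they affect assembly.
5. Compare longer holds, late addition and direct coculture, because the timing evidence rests on one Env. Candidates that already use peptide well should gain less. Label the scores as capacity under favorable conditions.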